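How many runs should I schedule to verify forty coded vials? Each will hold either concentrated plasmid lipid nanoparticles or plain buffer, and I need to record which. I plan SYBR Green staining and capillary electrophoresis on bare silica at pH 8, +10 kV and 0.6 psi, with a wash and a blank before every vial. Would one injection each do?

Carryover would be the usual concern, but your blanks will reveal any.

You are relying on a single migration axis, where species of similar mobility blend into one signal. That blending will happen here: free plasmid and stained particles overlap at normal polarity, which spoils estimates of how much DNA is encapsulated. It matters only if the answer requires dividing the signal between them, though. Your alternative is plain buffer, which contains neither, so fluorescence from either form identifies the same kind of vial.

Keep your method and schedule one injection per vial, making eighty runs with the blanks. Add a known nanoparticle sample at the start and end of each session to show that detection is working. Score each vial for clear signal above its blank, and repeat any failed injection.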